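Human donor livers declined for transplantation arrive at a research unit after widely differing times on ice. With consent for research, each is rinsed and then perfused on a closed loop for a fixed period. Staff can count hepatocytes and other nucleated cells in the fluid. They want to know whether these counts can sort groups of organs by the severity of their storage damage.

Most people would test the first rinse, so why might that mislead? Severely injured livers may surrender intact hepatocytes only later, and so initially score well below moderately injured ones.

What should staff measure instead? They should sample the mixed loop fluid when recirculation ends, before flushing, and calculate 100 × hepatocytes / all nucleated cells. This includes the late arrivals.

Can they trust it in humans? They cannot yet, as support comes from limited rat work. They must check which fraction, initial, recirculated or final, correctly orders minimally, moderately and severely injured organs.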